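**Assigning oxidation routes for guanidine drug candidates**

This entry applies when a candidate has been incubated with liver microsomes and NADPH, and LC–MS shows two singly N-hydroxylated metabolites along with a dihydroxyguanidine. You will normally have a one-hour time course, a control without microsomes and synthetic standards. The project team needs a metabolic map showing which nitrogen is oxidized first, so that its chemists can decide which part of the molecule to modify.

Before drawing the map, find out what grows in the extract once the protein is gone. A dihydroxyguanidine may revert to monohydroxy forms, making metabolism look less selective and double oxidation less extensive than they are. The control without microsomes never contains this product and cannot expose its decay.

1. Quench, remove protein and inject promptly, with the same delay for every sample. Unequal waits can distort the time course.
2. Quantify each isomer using diagnostic MS/MS fragments verified against standards, because one peak may hide both.
3. Keep those extracts at room temperature and rerun them after a few hours, one day and one week. This is the most important step, since these changes occur without enzyme. Include an internal standard to correct for evaporation and drift.
4. Flag any metabolite that increases as the dihydroxy compound decreases, because it has a nonenzymatic source.
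5. Test whether that source matters in fresh extracts. Assuming first-order decay, fit the calibrated dihydroxy concentration to D(t) = D₀exp(−kt). For each isomer, calculate f as isomer gained divided by D lost. Breakdown supplies about f·k·∫D dt, integrated over incubation and handling. A clear excess suggests another source, although decay may differ before quenching.
6. Incubate each monohydroxy standard with microsomes to learn which is oxidized further. Also examine the earliest samples, because a breakdown product should lag behind its parent.

Mark a route supported by these checks with a dashed arrow labeled "proposed nonenzymatic breakdown." Connect that isomer directly to the drug only with independent evidence.

The precaution rests on a correlation for one arginine enzyme, with the growing isomers unresolved, so test each candidate. Steps 5 and 6 are suggested additional checks. Breakdown is an unlikely explanation if the isomer precedes any dihydroxy product, or if that product is stable throughout incubation and handling.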